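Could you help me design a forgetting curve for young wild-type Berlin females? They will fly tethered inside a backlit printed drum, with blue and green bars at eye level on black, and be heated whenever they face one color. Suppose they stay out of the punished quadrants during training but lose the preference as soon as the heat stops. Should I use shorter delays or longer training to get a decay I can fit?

Move the bars before changing the schedule. On black, color memory is near zero at eye level or below, and flies can dodge the heat yet show no memory afterward. Your curve could therefore be flat even in capable animals. Center the bars about 20° above the eye's equator, where color memory is strongest. Set every head to 0° pitch, since tilting it up 20° impairs memory even with well-placed bars. Interleave raised and eye-level groups and compare their heat-off preferences. Start the delay series once the raised layout gives memory in fresh flies.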